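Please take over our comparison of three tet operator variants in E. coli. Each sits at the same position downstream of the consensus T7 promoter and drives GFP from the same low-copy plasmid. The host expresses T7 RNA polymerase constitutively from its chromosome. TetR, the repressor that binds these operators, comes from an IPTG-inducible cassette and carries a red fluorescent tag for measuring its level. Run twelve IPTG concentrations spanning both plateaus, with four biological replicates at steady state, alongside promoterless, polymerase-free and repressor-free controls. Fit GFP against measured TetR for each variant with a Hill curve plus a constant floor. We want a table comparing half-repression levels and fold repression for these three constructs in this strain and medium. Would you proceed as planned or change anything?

An operator downstream of the promoter is also transcribed, so each variant gives the GFP message a different leader. Because tet operators are roughly palindromic, those leaders may fold into different hairpins and change translation or message lifetime. The variants could also alter initiation. That would spoil a comparison of raw brightness, but a constant multiplier cancels from fold repression and leaves the midpoint where it was. Each construct supplies its own unrepressed level, so I can drop this.

IPTG acts through LacI, which would matter if it also changed the polymerase supply or opened a lac operator on the reporter. Here the polymerase is constitutive and the promoter is the plain consensus, so neither route is apparent. Heavy TetR production might slow growth and alter GFP dilution, but all three constructs share that burden, and the request concerns this strain and medium.

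The red tag is a sizeable protein that could affect TetR dimerisation, and some of it will be immature and dark. Operator copies also soak up repressor, so total red signal is not free TetR. That would trouble me if I were reporting binding constants. For half-repression levels in measured fluorescence, with the same fusion and plasmid throughout, it is simply part of the system being compared. Steady state keeps maturation lag from distorting the titration.

I wonder most about the floor. T7 polymerase is fast and processive, so some transcription may escape even with saturating repressor, and host polymerase or autofluorescence could add signal. A curve forced to zero would then distort the midpoint. This fit has a floor, however, and the concentrations span both plateaus. The promoterless and polymerase-free controls show how much of it is background, while the repressor-free control reveals any repression from leaky TetR without IPTG.

None of these effects undermines the table as specified, and I am quite sure that twelve concentrations with four biological replicates can support these fits. I will proceed as planned and report half-repression levels and fold repression for the three constructs, with their uncertainties.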